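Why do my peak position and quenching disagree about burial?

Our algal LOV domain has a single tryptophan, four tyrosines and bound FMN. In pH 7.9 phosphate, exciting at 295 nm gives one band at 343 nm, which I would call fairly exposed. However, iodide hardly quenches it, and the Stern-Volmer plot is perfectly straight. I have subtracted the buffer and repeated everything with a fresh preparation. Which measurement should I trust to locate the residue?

Trust neither until you have shown that the tryptophan is the only emitter. Local surroundings can bring a tyrosine's pKa down from about 10.5 to 7-8. Its ionized form is excited at 295 nm and fluoresces just where your band lies. It drags the maximum toward 345 nm, while the initial quenching slope becomes an intensity-weighted average that can still look linear. Nearby negative charges could also repel iodide, so your data do not settle the cause.

The deciding experiment is to substitute phenylalanine for the tryptophan and rerun the spectrum without changing concentration, buffer or settings. If almost nothing remains, interpret your results as tryptophan fluorescence.

If plenty remains, measure the substituted protein's absorbance at 295 nm over a pH series, with free tyrosine for comparison. An increase around pH 8 suggests tyrosinate, provided you rule out contamination, denaturation and FMN changes.

Then express the original domain with 7-azatryptophan in a tryptophan auxotroph and repeat the quenching, exciting at 310 nm and observing near 380 nm. Make sure that the unlabelled domain is silent there and that labelling preserves the light response and dark recovery.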